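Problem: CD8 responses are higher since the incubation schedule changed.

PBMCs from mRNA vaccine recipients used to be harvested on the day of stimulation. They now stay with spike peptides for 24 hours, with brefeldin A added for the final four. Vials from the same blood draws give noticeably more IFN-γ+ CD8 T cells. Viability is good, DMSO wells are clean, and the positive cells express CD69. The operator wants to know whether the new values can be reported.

Likely cause: Genuine responders have had time to switch on MAIT, γδ and NK cells through secreted IFN-γ. These bystanders can dominate the IFN-γ+ population, and most MAIT cells fall inside the CD8 gate. Clean controls and CD69 offer no reassurance, since bystanders fire only where peptide has provoked a response, and they raise CD69 too.

Remedy: Restain with lineage markers before reporting. Require CD3 to drop NK cells, remove TCRγδ+ cells and Vα7.2+CD161-high MAIT cells, and draw CD4 and CD8 gates on what remains in both wells. If the panel is full, stimulate for about eight hours.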